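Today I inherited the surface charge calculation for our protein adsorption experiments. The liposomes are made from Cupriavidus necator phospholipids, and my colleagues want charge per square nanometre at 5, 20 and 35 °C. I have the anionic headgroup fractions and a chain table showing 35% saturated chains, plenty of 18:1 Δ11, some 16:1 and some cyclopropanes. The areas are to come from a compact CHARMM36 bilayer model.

Most people would simulate the top few native species and divide mean lipid charge by area per lipid. But that bilayer could be too tightly ordered at 5 °C, and I would report an exaggerated rise in charge density on cooling.

I need to protect saturation first. Giving each lipid a palmitoyl chain makes it 50%, so some must have two kinked tails. For each class, I will divide the mole-weighted count of its chains by the mole-weighted count of all chains, counting four for cardiolipin, and adjust until classes and headgroups both match.

That still leaves out the minor chains that loosen packing. I will compensate by using non-native 18:1 Δ9 for the unsaturated pool, since its bend is more central than that of Δ11. Cyclopropanes will be cy17:0 cis-9,10.

Not every lab finds the same benefit, so I will check the areas and their temperature slope against the full mixture, with microsecond replicates at 5 °C. If only my small model bends downward in the cold, I will calculate charge density from the full mixture's areas.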